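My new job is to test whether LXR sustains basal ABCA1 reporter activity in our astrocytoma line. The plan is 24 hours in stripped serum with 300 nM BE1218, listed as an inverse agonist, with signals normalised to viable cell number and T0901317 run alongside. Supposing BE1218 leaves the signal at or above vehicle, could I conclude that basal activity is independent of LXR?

Differences in cell survival come to mind first, but normalising to viable cells covers those.

The weaker link is that the inference trusts a probe to do what its name says. Occupying a receptor can raise or lower transcription, probably depending on the coregulators favoured, and even close analogues differ.

If my inhibitor is really stimulating, I'd be dismissing LXR without ever having turned it down.

So I couldn't draw that conclusion. On present, limited evidence, BE1218 is a partial activator of this reporter, although its relatives GSK2033 and SR9238 suppress it. I'll run curves for all three up to 1 µM, and calculate 100 × (compound − vehicle)/(T0901317 maximum − vehicle). I'll use SRC1 recruitment to LXRβ to corroborate positive values. Then I'll put the question again using ligands that score negative in our cells, with LXR knockdown to check that the fall depends on the receptor.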